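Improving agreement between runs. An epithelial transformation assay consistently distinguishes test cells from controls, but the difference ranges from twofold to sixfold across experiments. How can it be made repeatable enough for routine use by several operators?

Start by examining the raw control counts, because a small, noisy denominator is the likeliest reason for the shifting ratio. With 120 test colonies, a control moving from 20 to 60 turns sixfold into twofold. Have everyone score the same archived images, then plate one shared cell suspension on the same day. Disagreement on images identifies scoring, disagreement between plates identifies handling, and agreement on both points to cultures or reagents varying between runs.

If control counts are low, increase to four to six wells, or seed more cells within the range where counts remain proportional to input. A count of 20 carries about 22% sampling error, compared with 10% for 100. Report colony-forming efficiency for both groups, and their difference, alongside the ratio.

Next, standardise the cells and reagents. Freeze a large working bank, use cells at a fixed passage after thawing, and harvest at about 70% confluence. Reserve single lots of serum and agar, and aliquot growth factors, since background growth is particularly sensitive to these.

For handling, assuming this is soft agar, specify a 0.6% base and 0.35% top, hold agar at 42°C, and add strained cells only once the mixture is below 40°C. Pour small batches promptly, check for clumps the next day, and fix the feeding schedule and endpoint. Score coded images using one automated routine and one size threshold.

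Include the same negative and positive reference lines in every run, and express results relative to the positive, which is usually the steadier denominator. Set provisional acceptance limits from about ten runs; a replicate CV below 20% for the positive is a reasonable starting target. If the magnitude still varies, compare samples within runs and combine at least three independent experiments, treating run as a blocking factor.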